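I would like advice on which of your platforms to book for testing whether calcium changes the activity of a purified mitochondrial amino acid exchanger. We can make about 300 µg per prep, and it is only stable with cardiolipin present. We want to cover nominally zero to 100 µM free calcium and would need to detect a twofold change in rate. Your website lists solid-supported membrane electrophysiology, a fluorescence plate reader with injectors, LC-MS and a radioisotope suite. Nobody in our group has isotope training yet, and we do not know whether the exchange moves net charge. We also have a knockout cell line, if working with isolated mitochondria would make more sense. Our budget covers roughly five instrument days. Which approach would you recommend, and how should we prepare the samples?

Book LC-MS and measure uptake of stable-isotope-labelled substrate into proteoliposomes, which needs neither net charge movement nor radiation training.

1. Reconstitute about 10 µg protein per mg lipid, with 5 to 10% cardiolipin and 10 mM unlabelled substrate inside. Prepare protein-free controls too.
2. Remove external substrate by gel filtration. Test EGTA alone and 0.1, 1, 10 and 100 µM free calcium, buffered with EGTA, HEDTA or NTA. Keep about 1.5 mM free magnesium from reconstitution onwards, allowing for chelator binding. Without divalent cations, cardiolipin liposomes can lose transport at low salt, making calcium look like an activator.
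3. Stop uptake with an inhibitor, desalt rapidly, and extract in 80% methanol with an internal standard.

Allow one day for sensitivity and linearity, three for independent preps, and one spare. If sensitivity is inadequate, arrange radioisotope training. Save mitochondria and the knockout for validation, since calcium also alters their metabolism.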